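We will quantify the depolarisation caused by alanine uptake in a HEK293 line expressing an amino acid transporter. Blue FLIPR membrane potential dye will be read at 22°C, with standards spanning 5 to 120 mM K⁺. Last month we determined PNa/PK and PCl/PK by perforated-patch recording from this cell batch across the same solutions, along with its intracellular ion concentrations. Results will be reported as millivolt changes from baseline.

Goldman-Hodgkin-Katz calibration can understate responses when borrowed permeabilities exaggerate the Na⁺ and Cl⁻ contributions. Ours were measured in these cells and solutions, so we will use it as usual.

Each standard's voltage will be V = 25.4 mV × ln[(Ko + pNa × Nao + pCl × Cli)/(Ki + pNa × Nai + pCl × Clo)], where p denotes permeability relative to K⁺, and o and i mean outside and inside. We will regress ln(F/F0), using background-subtracted fluorescence over baseline, on V, then divide each alanine response's ln(F/F0) by that slope. We will also report the apparent charge, −25.4 mV × slope, expecting roughly −0.7.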